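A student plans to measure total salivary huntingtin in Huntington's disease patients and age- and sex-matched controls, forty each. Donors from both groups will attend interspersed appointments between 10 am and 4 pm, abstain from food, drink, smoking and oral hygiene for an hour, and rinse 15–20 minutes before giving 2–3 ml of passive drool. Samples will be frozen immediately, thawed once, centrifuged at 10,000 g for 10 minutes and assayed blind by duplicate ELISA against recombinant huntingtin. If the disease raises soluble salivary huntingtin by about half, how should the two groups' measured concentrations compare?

An ELISA converts antibody binding into concentration by comparison with a recombinant standard. Centrifugation removes cells and debris, so the assay measures soluble huntingtin in the supernatant, and within its working range a proportional rise in that protein gives the same proportional rise in the calculated concentration. Passive drool, abstinence, rinsing and a single thaw keep dilution and handling comparable between groups.

A daily rhythm in salivary huntingtin is conceivable, but it would bias the comparison only if patients and controls were sampled at systematically different times. Here their appointments are interspersed across the same six hours, so both groups sample the same part of any cycle. Timing could add some scatter, but with forty donors per group it is very unlikely to create or conceal a 50% difference.

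The patients' mean measured concentration should therefore be about 1.5 times that of the controls. Individual values will probably overlap, because saliva varies considerably between people, with the patient distribution shifted upwards.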